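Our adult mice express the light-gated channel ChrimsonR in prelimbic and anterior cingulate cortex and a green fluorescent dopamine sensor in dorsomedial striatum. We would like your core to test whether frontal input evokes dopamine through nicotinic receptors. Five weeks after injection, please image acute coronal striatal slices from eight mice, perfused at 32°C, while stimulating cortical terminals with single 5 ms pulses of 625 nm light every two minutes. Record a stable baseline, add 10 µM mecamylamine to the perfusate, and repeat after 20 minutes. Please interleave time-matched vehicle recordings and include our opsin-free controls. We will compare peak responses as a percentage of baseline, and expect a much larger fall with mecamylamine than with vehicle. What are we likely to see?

The proposed pathway is plausible in this preparation. Frontal axons excite striatal cholinergic interneurons, whose acetylcholine can trigger release from dopamine axons through nicotinic receptors. All of these elements function locally in a coronal slice, while the loop through the midbrain is cut. Five weeks is adequate for terminal expression, and two minutes between pulses allows substantial recovery of release.

The main concern in pairing this opsin with a green sensor is that ChrimsonR also absorbs blue light, a complication that electrochemical dopamine recording does not have. Strong imaging light could partly activate the terminals and weaken the evoked response. However, illumination is common to drug and vehicle recordings, and each must first show a stable response time-locked to the red pulse. Serious interference would appear as a poor baseline, and would not produce a selective fall with mecamylamine. The opsin-free controls cover optical artifacts from the pulse itself.

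Mecamylamine could also mislead if it acted elsewhere. It can inhibit NMDA receptors, but only weakly at 10 µM, and transmission after a single pulse relies mainly on AMPA receptors. It is not a dopamine receptor antagonist, so direct interference with the sensor is not expected. Its block depends partly on channel opening, but spontaneously active interneurons supply acetylcholine throughout the 20-minute application. Bleaching and rundown over that period are captured by the interleaved vehicle recordings.

Finally, direct stimulation of dopamine axons would bypass nicotinic receptors, but the opsin is expressed in cortex. Sensor nonlinearity could alter the exact percentage reduction, though it would not conceal the loss of most release.

The likely result is a brief dopamine transient after each pulse that falls sharply, possibly to near the noise, in mecamylamine, with only modest drift in vehicle and no comparable transient in opsin-free slices. That outcome would support the conclusion that frontal input evokes dopamine through nicotinic receptors. The experiment should proceed as proposed.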